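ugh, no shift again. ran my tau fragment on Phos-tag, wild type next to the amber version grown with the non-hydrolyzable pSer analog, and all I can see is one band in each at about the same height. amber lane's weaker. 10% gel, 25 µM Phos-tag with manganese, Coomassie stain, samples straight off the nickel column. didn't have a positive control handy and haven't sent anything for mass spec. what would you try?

I'd rerun cleaned-up samples with a positive control and send the amber protein for intact mass now. My first suspect is the gel conditions, closely followed by a protein that lacks the analog, and this gel can't distinguish them. The weaker lane is normal for amber suppression.

1. Clean up the samples. Salt, imidazole, phosphate and leached nickel can all interfere, so desalt into 20 mM Tris, pH 7.5, with 50 mM NaCl, or TCA precipitate. Keep EDTA out, including any in the ladder.

2. Test the gel with alpha-casein or ovalbumin, with and without alkaline phosphatase. If those don't separate, recast with fresh manganese chloride. Your fragment with ordinary pSer at that site is an even better control.

3. Look higher in the amber lane. The analog can run far above pSer and blur on long runs, so Coomassie might show only the protein that lacks it. That may not hold for your site, but check with a shorter run and a His blot of the whole resolving gel, soaked in 10 mM EDTA before transfer.

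4. If nothing is up there, push the separation. One site may barely shift at 25 µM, so try 50 and 100 µM Phos-tag with twice as much manganese, using 12% acrylamide if the fragment is under about 20 kDa. Load 1 to 2 µg each and add a lane with both proteins mixed, since a doublet is easier to spot than a small offset. If that fails, try zinc Phos-tag in a Bis-Tris gel.

5. Let the mass settle what you made. Relative to serine, the analog adds 78 Da and pSer adds 80, which needs good resolution to distinguish. An extra 41 Da suggests glutamine readthrough, while wild-type mass suggests serine incorporation or pSer that was dephosphorylated. If your His tag is N-terminal and the site is near the end, truncated protein could also pass for full length.

If the analog is missing, check its supply or biosynthesis plasmid, and confirm the strain. Analog systems generally use a serC deletion to limit competing pSer, whereas the serB deletion used for pSer makes it accumulate. If the mass is right but nothing shifts on short or long runs, the site just resolves poorly, so use the protein and check batches by mass.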